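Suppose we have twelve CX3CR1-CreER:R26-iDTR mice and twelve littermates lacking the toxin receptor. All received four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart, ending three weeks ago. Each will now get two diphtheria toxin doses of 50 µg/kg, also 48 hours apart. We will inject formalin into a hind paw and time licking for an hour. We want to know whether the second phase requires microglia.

Give formalin and measure licking on day 3, taking the final toxin dose as day 0. This choice follows from which cells die and how soon they return.

Tamoxifen switches on the toxin receptor in CX3CR1-expressing cells. Three weeks later, blood monocytes and paw skin macrophages escape the toxin, but both microglia and dorsal root ganglion (DRG) macrophages remain vulnerable. Both can promote pain, so a day-1 deficit would probably combine two effects that licking times cannot separate.

For each tissue, define R as cell density after ablation divided by control density. Attributing a deficit to microglia requires a low spinal R, with DRG and skin R near one. The DRG value is still low on day 2 and reaches about one on day 3. The spinal value stays low from day 2 through day 4. Day 3 is thus the first to meet all three conditions.

The procedure follows from this.

1. Run a pilot, since the evidence for these dates is slim. Take about six mice per point, before toxin and on days 2, 3 and 4.
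2. Count Iba1-positive cells in dorsal horn and lumbar DRG, and F4/80-positive cells in paw skin. Calculate R and adopt the earliest qualifying day.
3. In the main cohort, confirm that rotarod performance and uninflamed mechanical and thermal thresholds match the toxin-treated littermates.
4. Inject formalin and score it on the chosen day, so that induction also follows DRG recovery.
5. Stain all three tissues from the scored mice and recalculate R. A weaker second phase with an intact first is no substitute, because macrophage depletion with clodronate can also produce it. Nor is intraperitoneal clodronate a dependable control, as it can leave DRG macrophages intact.

The inference has limits. Brain microglia die too, so the effect cannot be localised to the cord, and returning macrophages may not function normally. Pain models lasting days outrun the window and need a complementary approach.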